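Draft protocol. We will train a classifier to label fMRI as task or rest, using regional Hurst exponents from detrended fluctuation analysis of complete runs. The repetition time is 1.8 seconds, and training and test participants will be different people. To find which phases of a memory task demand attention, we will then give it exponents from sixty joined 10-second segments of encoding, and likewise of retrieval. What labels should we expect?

Comments. Leakage between training and testing is the usual fear, but your participants are separate. The difficulty is that a boundary learned on continuous records will be applied to reassembled ones. Any fixed threshold can fail when preparation moves the quantity being thresholded. Reassembly may do that by changing a periodic component or favouring short timescales, though the cause remains untested.

Your classifier will learn that task lies around 0.7 and rest around 1.1. Spliced phases may arrive at 0.9 to 1.0, so expect many to be labelled rest, making demanding phases look idle.

Joining short task segments generally raises the exponent and removes most of its separation from similarly cut rest. Useful differences can survive in individual regions, so revise as follows.

1. Splice the training data exactly like the test data, using sixty equal segments starting at each phase's stimulus onset.
2. Cut rest into 10-second pieces, shuffle them, and match the total length.
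3. Fit every exponent over the same small scales, checking that all conditions give straight log-log plots.
4. Retrain on these values, keeping regions separate, and measure accuracy in the test participants before interpreting any labels.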